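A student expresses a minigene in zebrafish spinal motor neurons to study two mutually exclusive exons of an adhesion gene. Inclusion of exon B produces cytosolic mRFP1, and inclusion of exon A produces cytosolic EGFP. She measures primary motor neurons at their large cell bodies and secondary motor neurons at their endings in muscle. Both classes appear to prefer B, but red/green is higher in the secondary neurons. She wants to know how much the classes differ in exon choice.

Measuring both classes in the same compartment comes before any calculation.

**Question 1. Why must she collect matching images?**

Her design ties neuron class to imaging site. A diffusible reporter can show a stronger preference for the dominant exon at terminals, so identical splicing could produce her result. She should image somata and endings in both classes, hold settings constant, avoid mRFP1 clumps, and compare soma with soma and ending with ending. The evidence is limited to one fly gene, so the shift may be absent in fish, and no established factor can convert her existing values.

**Question 2. How can she turn brightness into a ratio of molecules?**

She needs a partner construct in which B is green and A is red. Its upstream fluorophore must be free of stops when read out of frame, as EGFP and mRFP1 are. If red is detected k times as efficiently as green, her original red/green reading is R1 = k × B/A. The partner's green/red reading is R2 = (B/A)/k. Therefore B/A = sqrt(R1 × R2) and k = sqrt(R1/R2). She solves these separately for each compartment and checks that k is similar between classes. The answer counts accumulated fluorophores, so native proportions still require endogenous RNA measurements.

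**Question 3. If endings and somata disagree, how should she investigate?**

She computes D = log2[(B/A in endings)/(B/A in somata)] for each construct, treating fish as replicates and testing two-sided. Color artifacts flip the sign between constructs, while exon-linked shifts retain it. The color-independent component is (D1 + D2)/2, and the color component is (D1 − D2)/2. Glow from adjacent somata or faulty background subtraction could affect both constructs alike, so she also labels more sparsely and varies the background estimate. Even a robust shift would leave its mechanism unknown, and locating the adhesion protein's isoforms would require isoform-specific tags.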